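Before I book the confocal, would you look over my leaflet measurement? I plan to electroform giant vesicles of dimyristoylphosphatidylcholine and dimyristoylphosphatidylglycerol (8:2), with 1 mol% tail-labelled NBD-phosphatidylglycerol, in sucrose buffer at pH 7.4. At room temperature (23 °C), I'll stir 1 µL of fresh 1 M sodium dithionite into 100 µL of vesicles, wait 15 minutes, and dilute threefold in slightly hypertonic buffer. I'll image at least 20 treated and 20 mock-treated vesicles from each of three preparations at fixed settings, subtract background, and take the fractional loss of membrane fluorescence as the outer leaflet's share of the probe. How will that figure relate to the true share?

I can equate fractional loss with the outer share only if dithionite stays outside and the probe stays in its leaflet throughout the treatment. The dose is about 10 mM, which should be ample to reduce exposed NBD, so incomplete quenching doesn't worry me much with fresh stock.

Leakage needs a closer look. In a bilayer well above its melting transition, dithionite usually crosses slowly enough for the assay to work. But DMPC and DMPG both melt at about 23 to 24 °C, so this mixture will be sitting almost exactly at its transition. Coexisting gel and fluid regions, with their packing defects and large area fluctuations, make permeability to ions peak there, and these short chains form a relatively poor barrier anyway. Lipid flip-flop also accelerates near the transition, bringing inner probe out to be reduced.

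Would that be enough to matter? If the true outer share were 50%, losing just a fifth of the inner signal would give 60%, already an apparent asymmetry. With 15 minutes in a large excess of reagent, I expect considerably more inner loss than that. Threefold dilution still leaves up to about 3 mM dithionite, so quenching can continue while you image. Mock-treated vesicles won't correct for any of this.

I therefore expect your figure to overestimate the outer share, possibly approaching 100%, with many vesicles nearly dark. Before booking, I would follow a quenching time course on symmetrically labelled vesicles, looking for a stable plateau near 50%. If the lipids can change, I would use DOPC and DOPG, which are far above their transitions at room temperature. Otherwise, I would try a shorter exposure well away from 23 °C, remove the reagent promptly and require that same plateau, bearing in mind that handling through the transition may already have erased any original asymmetry.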